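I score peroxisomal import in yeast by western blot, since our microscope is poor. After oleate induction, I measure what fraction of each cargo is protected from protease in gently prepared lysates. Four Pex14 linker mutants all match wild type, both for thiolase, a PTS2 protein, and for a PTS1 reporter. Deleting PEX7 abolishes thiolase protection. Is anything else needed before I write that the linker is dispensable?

Writing "dispensable" now could mistake spare capacity for healthy transport. Thiolase travels on Pex7, a reusable carrier, and surplus or newly made Pex7 may keep delivering it even if recycling fails. Blots miss this just as images do, and your knockout shows only that some Pex7 is needed. The decisive experiment is to retest with Pex7 scarce.

1. Build wild type and all four mutants with both native and repressible Pex7, placing a tetracycline-responsive riboswitch just upstream of its start codon. Keep the knockout and both cargoes.

2. Induce for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline. Treat controls identically.

3. Blot for Pex7 using a single C-terminal epitope, after confirming that the tagged protein works. Aim for roughly tenfold less, with similar amounts across strains. This target rests on limited evidence from one motif, so calibrate it. Wild type must still import thiolase, and if it fails, weaken the repression.

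4. Divide protected cargo by total cargo, and compare each mutant with wild type at each Pex7 level. A thiolase gap that opens only at low Pex7, with PTS1 import intact, reveals a masked contribution. Loss of both cargoes suggests a general defect.

5. Look for trapped Pex7 at native expression. Clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total Pex7, immunoprecipitating first if the signal is faint. Enrichment in a mutant suggests failed return to the cytosol. It should vanish without Pex18 and Pex21 and largely persist without the PTS1 receptors. Use protease protection before claiming that Pex7 is inside.

If a gap appears, write that the linker is required when Pex7 is limiting, remembering that depletion alone cannot separate poor recycling from weaker entry. For now, write that no defect was detected at native Pex7 levels and that a role remains open.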